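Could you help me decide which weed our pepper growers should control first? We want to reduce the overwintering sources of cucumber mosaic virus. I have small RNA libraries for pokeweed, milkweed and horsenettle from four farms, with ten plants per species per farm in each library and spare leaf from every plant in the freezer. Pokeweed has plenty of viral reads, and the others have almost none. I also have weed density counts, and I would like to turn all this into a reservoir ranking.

These reads arise when a plant's silencing machinery cuts up viral RNA, so they reflect its response as well as its virus load. Milkweed or horsenettle could be widely infected and yield almost nothing, and pokeweed's signal cannot tell you what was detectable in them. Ranking by reads could send growers after the wrong weed.

First, extract the frozen leaves separately and rebuild the twelve pools, holding back some of each extract.

Second, and most importantly, test all twelve by RT-PCR, whatever their libraries showed. Match primers to your assembled virus, include positive and negative controls, sequence the amplicons, and confirm surprises from fresh extractions.

Third, assay every plant in each pool that amplifies. For each weed and farm, calculate the fraction positive and its binomial interval.

Finally, multiply that fraction by weed density to estimate infected plants per hectare, and rank on this, carrying the intervals through. With ten plants per group, close ranks will remain unresolved. Leave untested weeds unranked. Before advising removal, also consider whether aphids move from the leading weed into peppers.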